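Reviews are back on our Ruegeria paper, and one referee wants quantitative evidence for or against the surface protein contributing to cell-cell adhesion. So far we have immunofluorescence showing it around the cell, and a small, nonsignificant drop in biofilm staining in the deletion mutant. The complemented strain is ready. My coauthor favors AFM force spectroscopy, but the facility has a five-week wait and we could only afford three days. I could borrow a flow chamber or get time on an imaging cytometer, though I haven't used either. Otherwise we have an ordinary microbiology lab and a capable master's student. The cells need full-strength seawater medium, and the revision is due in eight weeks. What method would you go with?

I'd go with a reaggregation assay in your seawater medium, quantified by ordinary microscopy and supported by settling and pellet dispersal measurements. It addresses cell-cell adhesion directly, and your student can start now. AFM would leave three weeks for analysis and writing, and three days could easily go on immobilizing cells in high salt.

- Compare wild type, deletion and complemented strains, with empty vector controls if relevant. Use the growth conditions in which you saw the protein by immunofluorescence.
- Disperse by pipetting, adjust to OD600 0.5, and confirm that you start with mostly single cells. Filter the medium, since salt precipitates can resemble clumps.
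- Rotate gently and sample at 0, 30, 60 and 120 minutes with wide-bore tips. Image ten preset fields per coded sample in a chamber of fixed depth.
- Make the fraction of cell area in aggregates your primary measure, using fixed Fiji settings. Follow OD near the top of parallel standing tubes.
- Also pellet 5 mL (try 3,200 × g for five minutes), since suspension assays can miss cohesion between packed cells. Roll the intact pellets in their supernatant at 33 rpm and follow the liquid's OD600 for two hours, tuning the settings so the mutant disperses gradually. A smaller area under the curve suggests stronger cohesion, though packing or sticking to the tube can contribute. Finally, resuspend fully to check that total OD matches.
- Run about six independent cultures per strain across several days, and report differences with confidence intervals, treating cultures as the replicates.

Roseobacters can form rosettes through polar polysaccharide, which could mask your protein's contribution, so score those separately from irregular clumps.

Allow two weeks for piloting, three for data collection and the rest for analysis and writing. If the pilot shows mostly doublets and tiny clusters, take the imaging cytometer time, with staff help. Mixing two differently stained populations lets you distinguish adhesion from incomplete division, but check that the dyes and instrument tolerate your medium. The flow chamber is better for attachment to surfaces, which isn't the referee's question.

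Reduced aggregation or faster pellet dispersal that is rescued by complementation would support a role. Report the assays separately. If the strains match, each confidence interval shows how large an effect you can exclude in that assay, provided wild type aggregates or coheres measurably. The referee asked for evidence either way, so that also answers the request. In either case, describe the biofilm result as showing no detectable difference.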